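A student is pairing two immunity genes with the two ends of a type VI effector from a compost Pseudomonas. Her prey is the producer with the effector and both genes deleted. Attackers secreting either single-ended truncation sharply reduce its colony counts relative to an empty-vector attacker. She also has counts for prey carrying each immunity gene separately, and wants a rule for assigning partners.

A hasty map would omit a pair if kin resisted one domain without immunity, which would call for a second prey species. Here both truncations kill kin, so self-competition suffices.

Survivors equal the count without intoxication, N0, multiplied by the surviving fraction, f. For each prey, killing is therefore K = −log10(f) = log10(N0) − log10(N), where N0 comes from the empty-vector attacker and N from the truncation. Matching immunity pushes f toward one and K toward zero. She should assign each end to the gene that brings K near zero while the other gene leaves it high.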